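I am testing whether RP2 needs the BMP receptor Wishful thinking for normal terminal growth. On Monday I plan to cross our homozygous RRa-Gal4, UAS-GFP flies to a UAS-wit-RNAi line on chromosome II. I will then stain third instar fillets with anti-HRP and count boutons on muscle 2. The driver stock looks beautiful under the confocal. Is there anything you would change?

Bring the driver in from both parents. Your cross leaves one copy of the driver-GFP chromosome (D), which in third instars labels essentially only aCC, on muscle 1. Two copies add RP2, on muscles 2, 9 and 10, so your present design could give a false negative.

Use double balancers to build RNAi/RNAi; D/D, cross it to D/D, and compare the RNAi/+; D/D offspring with D/D controls. Experience differs between labs, so first stain a few larvae of that final genotype for GFP and HRP to confirm RP2 labeling.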